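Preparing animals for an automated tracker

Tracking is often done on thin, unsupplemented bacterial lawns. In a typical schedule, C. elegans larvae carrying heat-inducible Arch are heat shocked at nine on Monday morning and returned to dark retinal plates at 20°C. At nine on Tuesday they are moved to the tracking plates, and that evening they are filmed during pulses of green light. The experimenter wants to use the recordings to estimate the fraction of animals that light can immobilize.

This schedule can be used as it stands. Plain plates are a problem when worms reach them within a few hours of induction, because free retinal apparently becomes insufficient in about 6 hours and Arch needs about 12 to become fully effective. These animals fed on retinal for a full 24 hours after heat shock. Their Arch was already loaded at transfer, and loaded Arch can keep working for at least another day. Divide the number that stop by the number illuminated, and compare with the usual never-retinal control. No additional feeding is needed.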